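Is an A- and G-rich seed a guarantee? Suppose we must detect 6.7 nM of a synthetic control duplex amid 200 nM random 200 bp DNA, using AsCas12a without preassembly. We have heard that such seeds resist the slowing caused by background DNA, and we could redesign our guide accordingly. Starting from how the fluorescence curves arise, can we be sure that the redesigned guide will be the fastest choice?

No. Purine-rich seeds are generally slowed less in this system, but the best still take about 1.5 times as long, and some take three times as long. The way to choose follows from what the curve measures.

Cas12a must load its guide and engage the target before it cuts reporter. Fluorescence accumulates as reporter is cut, so delayed activation delays the rise. Define the half-time as the moment the control-subtracted trace first exceeds half its maximum.

Call that time T in buffer and B in background. The slowdown is S = B/T, so B = S × T.

If all guides shared one S, ranking by T would be enough. In fact, random DNA slows some guides severalfold more than others, even when their decoy sites should be equally frequent. Guide 1 beats guide 2 in background only when S₁ × T₁ < S₂ × T₂. A guide that is twice as fast in buffer therefore loses if its slowdown is more than twice its rival's.

A buffer test supplies only T, and the seed gives only a tendency in S. Measuring B captures both, whatever the mechanism, and so leads to this procedure.

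1. Shortlist several guides with purine-rich, low-GC seeds, counting the first eight spacer bases. Avoid pyrimidine-rich seeds, especially uracil-rich ones, and strong spacer structure.

2. Assemble 15 µl reactions in 1× NEBuffer 3.1 containing 60 nM Cas12a, 150 nM guide, 6.7 nM target and 200 nM single-stranded DNA fluorophore-quencher reporter, adding guide and target last.

3. Run triplicates with and without the 200 nM random DNA, alongside no-target controls.

4. Record fluorescence once a minute for 16 hours at 37°C. Subtract the controls and obtain T, B and S.

Put the redesigned guides and your current one through this comparison, and use the one with the smallest B.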